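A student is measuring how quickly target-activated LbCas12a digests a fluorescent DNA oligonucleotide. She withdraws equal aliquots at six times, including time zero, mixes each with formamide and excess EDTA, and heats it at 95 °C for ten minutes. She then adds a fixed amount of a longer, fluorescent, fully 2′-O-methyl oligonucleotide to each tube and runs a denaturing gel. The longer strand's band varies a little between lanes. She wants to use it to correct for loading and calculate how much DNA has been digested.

Each band's intensity arises from three factors: the amount of that strand in the tube, the share of the tube loaded, and the signal per molecule. For the full-length DNA at time t, write D(t) = a × L(t) × N(t), where a is its brightness, L is the share loaded and N is the amount remaining. For the standard, write S(t) = b × L(t) × M, with brightness b and amount M.

Dividing gives R(t) = D(t)/S(t) = aN(t)/(bM), so loading cancels. If M is the same in every tube, then R(t)/R(0) = N(t)/N(0).

That condition would be doubtful if the standard had met working enzyme. Activated LbCas12a can cut fully 2′-O-methyl or phosphorothioate strands, and a shrinking M would make digestion look too slow. A standard present during the reaction would call for locked nucleic acid (LNA) at every position, since partial LNA only slows or redirects cutting. Evidence on these chemistries is limited and differs between labs, so anyone using a standard that way should first check its survival on a gel.

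Here, however, the standard enters after formamide, EDTA and heat have inactivated the enzyme. M is constant, and ordinary normalization is right.

1. Image the gel without saturating any band, so that intensity stays proportional to amount.
2. Measure the full-length DNA and standard bands in each lane, subtracting local background.
3. Divide the DNA intensity by the standard intensity to obtain R(t).
4. Calculate the digested fraction as 1 − R(t)/R(0).
5. Plot that fraction against time.

She can keep her 2′-O-methyl standard and treat its small variations as the loading differences it was added to correct.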